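In the fungus Botrytis cinerea, an RNA interference (RNAi) construct that silences five related xylanase genes in tomato-extract culture silences only three in tomato leaves, where the other two exceed wild-type expression. Checking knockdown only in that culture would therefore have you testing infection with genes you wrongly believe are silenced.

Genes also escape silencing without a host. On xylan, the enzymes' substrate, two targets stay near wild-type levels, including one that is silenced in leaves. Growth conditions therefore shape the pattern, though culture age may contribute. The mechanism is unknown. Related genes may compensate for one another, since deleting one raises the expression of some others.

Whatever the cause, measure every target separately in the condition and at the time you will score the phenotype. This reveals escape that culture tests miss, but does not repair it. Start with a small check:

1. Grow one or two RNAi lines and a control in both your screening medium and your phenotyping condition, with at least three biological replicates. The ideal control carries an empty vector at the same locus, so that insertion effects are not mistaken for RNAi effects.
2. Harvest at scoring time, adding an earlier sample if the phenotype develops over several stages.
3. Run quantitative RT-PCR with primers outside the construct's fragments and stable, fungus-specific reference genes.
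4. Calculate ΔCq as the target's quantification cycle (Cq) minus the mean reference Cq. Subtract the control's ΔCq from the same condition and time to obtain ΔΔCq. With amplification efficiencies near 100%, relative expression is 2^(−ΔΔCq). Do not average across targets, because that can hide overexpression.

Multi-gene silencing also varies with growth conditions or life stage in the fungi Magnaporthe oryzae and Cladosporium fulvum, including in other gene families. Whether single-gene constructs or other organisms behave this way isn't established. Run the check in all these cases whenever screening and scoring conditions differ. A culture screen is enough when you score the phenotype in the same medium at the same age.

If knockdown holds, confirm it in your final lines, and require independent lines to agree on the phenotype. Assay enzyme activity where feasible, because more than half can remain even with all five transcripts reduced.

If a target escapes, first try another RNAi fragment or a deletion, then measure every target again. Screening more lines is not known to help, and related lines can all fail alike. Overexpressed relatives could cause or mask a phenotype. Until every target is suppressed, do not attribute a phenotype to the silenced genes alone, or read a normal one as showing that the family is dispensable.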